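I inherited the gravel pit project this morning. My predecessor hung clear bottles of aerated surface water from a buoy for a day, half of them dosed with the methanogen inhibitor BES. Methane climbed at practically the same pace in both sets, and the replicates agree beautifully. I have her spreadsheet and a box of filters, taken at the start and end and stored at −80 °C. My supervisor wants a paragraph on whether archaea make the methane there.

I am tempted to write that they don't, but that assumes BES can only lower production. In sunlit, oxygenated water it can also raise it, sometimes many times over, even where no methanogen activity is detectable.

So what did she measure? Control minus BES equals eM − S: the inhibited fraction times methanogenic production, less whatever BES stimulated. Zero only tells me those terms match. Both could be large, and neither tight replicates nor proof that the inhibitor worked would exclude that. Cancellation is just an inferred possibility, but I need independent evidence.

That makes the filters my priority. I'll quantify mcrA and methanogen 16S rRNA genes and transcripts at both times, unamended bottles first, and establish detection limits. If a sensitive assay finds nothing, I can argue for a minor contribution. If mcrA is expressed, methanogens remain candidates and their share is unknown.

I'll also compare transcripts of the pigment synthesis enzymes DPOR and COR, normalized to recA. A rise under BES would suggest phototrophs responded, although their link to methane is unproven.

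For now, my paragraph will say only that BES had no detectable net effect on that date.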